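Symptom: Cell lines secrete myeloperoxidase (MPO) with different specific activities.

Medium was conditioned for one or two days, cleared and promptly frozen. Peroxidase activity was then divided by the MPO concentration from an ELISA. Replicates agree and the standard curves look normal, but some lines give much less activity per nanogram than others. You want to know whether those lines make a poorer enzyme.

Likely cause: Cells and illuminated medium produce hydrogen peroxide, which permanently inactivates MPO without removing it from the ELISA count. The loss varies by line, enough to reverse rankings. Low expression and media lacking pyruvate or serum probably make it worse.

Remedy: Protection during culture matters most, because later care cannot undo the damage.

1. Grow the cells away from light in complete medium containing catalase. Begin near 0.5 µM, which is tolerated but is not a proven optimum. Titrate in every line, then use one dose at which all have reached a plateau in specific activity.
2. Include catalase-free cultures, plus untransfected cells with catalase.
3. Supply fresh medium with catalase every 24 hours. In a 48-hour experiment, assay the harvests separately or pool them identically across lines.
4. On harvesting, add 50 nM catalase and 1 mM PMSF, centrifuge, and store the supernatant at −80°C.
5. If samples need concentrating, dilute about 7 mL twofold in pH 7.3 buffer with catalase. Bind to 50 µL of SP-Sepharose, wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.
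6. Capture MPO on high-binding plates coated with 2 µg/mL polyclonal antibody. Wash, then develop with TMB for 30–45 minutes. Assaying medium directly fails because catalase consumes the substrate peroxide and serum interferes.
7. Run the ELISA in separate wells, as the activity reaction can destroy antigen.
8. Use the same purified MPO for both curves, at roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA. Calculate relative specific activity (%) as 100 × active MPO / total MPO.

Interpretation: Check that protected samples approach the standard. Gaps that close with catalase reflect peroxide exposure, and only those remaining at saturating catalase suggest different enzymes. Rescue is documented in just a few lines, and other peroxidases need their own testing. Catalase will not improve intracellular values, and should be omitted when you are asking how much activity survives in untreated culture.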